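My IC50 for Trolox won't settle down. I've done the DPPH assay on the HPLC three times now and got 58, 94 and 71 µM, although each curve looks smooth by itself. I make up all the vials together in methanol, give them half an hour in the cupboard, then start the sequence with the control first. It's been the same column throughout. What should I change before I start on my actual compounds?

Change the timing first. Your vials keep reacting in the autosampler, so with ten-minute runs, the control gets 30 minutes and the eighth vial gets 100. Trolox itself finishes within minutes, but DPPH can go on fading and methanol can evaporate. If you inject in concentration order, that drift gives you a smooth curve with the wrong IC50. It will matter even more for slower compounds.

Stagger the DPPH additions by one injection cycle so that each vial is injected at 30 minutes. Use tightly capped amber vials at a steady temperature, randomise the order, and put controls at the start, middle and end.

The other strong candidate is the starting DPPH concentration, because the IC50 scales almost directly with it. Make it fresh, allow time for it to dissolve completely, and adjust it to the same absorbance each day. A 100 µM solution reads roughly 1.1 at 517 nm in a 1 cm cell. After that, suspect the Trolox stock. Weigh at least 10 mg into a volumetric flask on the day, and use pre-wetted tips or a positive displacement pipette, since methanol drips.

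Your existing data may separate these. If the control areas rise and fall with the three IC50s, DPPH concentration is the likely cause. If they match, inject DPPH alone across a full sequence, where a drift above about 5% implicates the wait. If that is steady too, compare two independently weighed Trolox stocks. As a cross-check, one Trolox consumes about two DPPH, so the IC50 should be near a quarter of the starting DPPH concentration in the vial.

Aim for three separate days agreeing within about 10%, then run Trolox with every batch and report Trolox equivalents alongside your IC50s. If it still wanders, read the same mixtures in a spectrophotometer to see whether the variation comes from the preparation or the HPLC. If it's the HPLC and you use a water-rich gradient, the run itself may be consuming a variable share of the radical, so try isocratic 80:20 methanol and water without acid.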